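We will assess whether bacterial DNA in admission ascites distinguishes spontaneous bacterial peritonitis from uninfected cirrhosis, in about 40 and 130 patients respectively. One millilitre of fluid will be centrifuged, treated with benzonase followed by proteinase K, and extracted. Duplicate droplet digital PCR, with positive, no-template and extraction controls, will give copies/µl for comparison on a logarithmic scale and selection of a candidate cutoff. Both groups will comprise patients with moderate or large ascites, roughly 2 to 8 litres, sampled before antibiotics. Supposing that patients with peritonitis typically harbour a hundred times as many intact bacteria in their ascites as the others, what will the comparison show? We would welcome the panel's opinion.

If this comparison misled despite clean controls, the cause would probably lie upstream of extraction, in what the sampled millilitre represents or what survives pretreatment.

Unequal dilution is one candidate, since no PCR control sees ascites volume. However, 2 to 8 litres spans only fourfold, or 0.6 log, against a supposed difference of 2 logs. Even if every peritonitis patient held 8 litres and every comparator 2, a 25-fold concentration difference would remain. Both groups cover the same range, so volume should merely add scatter. Concentration is also the appropriate quantity for a diagnostic tap.

The other candidate is loss during benzonase treatment, which controls added afterwards would miss. Benzonase destroys free DNA and DNA in damaged cells, but spares intact bacteria, and proteinase K then degrades the enzyme. Intact bacteria are precisely what differs between these groups, and sampling precedes antibiotics. Losses shared by both groups would preserve the ratio, while erasing it would require about 99% loss confined to peritonitis samples. That is implausible, although processing fluid fresh is sensible because freezing can rupture bacteria.

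The comparison should therefore show clearly higher bacterial DNA in peritonitis, by up to about 2 logs. The measured gap will be smaller if uninfected samples lie at the background level, which the extraction controls will reveal. Some individual overlap is likely, but the design is sound and should yield a candidate cutoff for independent validation, without any correction for ascites volume.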